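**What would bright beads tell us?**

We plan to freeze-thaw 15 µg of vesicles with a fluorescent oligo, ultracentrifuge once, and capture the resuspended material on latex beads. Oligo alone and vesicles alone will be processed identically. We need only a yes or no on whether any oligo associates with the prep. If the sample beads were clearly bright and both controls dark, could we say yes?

**Best answer**

You're measuring after a collection step, and those can miss their target, much as seawater filters let the smallest microbes escape. Indeed, one ultracentrifugation can strip a prep this small of nearly all its oligo signal, probably by losing vesicles. That undermines dark results and estimates of amount.

Your question, however, concerns presence, given a positive result. Losing material can dim the beads but cannot light them up, and your controls cover free oligo and autofluorescence. Run it as planned, and if the beads are bright, report that oligo associates with the prep.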